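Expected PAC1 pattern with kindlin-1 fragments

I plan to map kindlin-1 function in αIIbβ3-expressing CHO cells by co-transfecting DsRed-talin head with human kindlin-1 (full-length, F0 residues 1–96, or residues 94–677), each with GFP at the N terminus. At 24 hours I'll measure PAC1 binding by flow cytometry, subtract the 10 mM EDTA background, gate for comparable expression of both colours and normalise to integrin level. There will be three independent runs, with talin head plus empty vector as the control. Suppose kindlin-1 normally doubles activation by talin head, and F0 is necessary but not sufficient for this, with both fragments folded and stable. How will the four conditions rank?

I start from talin head, which activates αIIbβ3 on its own and sets my baseline. If F0 is necessary for kindlin's boost, residues 94–677 cannot supply it, and if F0 is insufficient, residues 1–96 cannot either.

Could GFP obstruct the truncated protein once F0 is gone? It would sit next to F1, but the main integrin-binding site is in F3, and the full-length protein carries the same tag. Obstruction could complicate proving that F0 is necessary, but given that it is, blocking an already inactive fragment would not change the ranking.

Could either fragment push binding below baseline? Residues 94–677 may still bind the β3 tail, but at a site distinct from talin's. It would have to displace endogenous kindlin that contributes substantially to the baseline, so I regard a small dip as possible and strong inhibition as less likely.

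I expect full-length kindlin-1 plus talin head to rank highest, at about twice the control's EDTA-subtracted, integrin-normalised PAC1 binding. F0, residues 94–677 and empty vector should be roughly tied at the talin-head level, with the empty vector expressing GFP so that I can gate all four alike.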